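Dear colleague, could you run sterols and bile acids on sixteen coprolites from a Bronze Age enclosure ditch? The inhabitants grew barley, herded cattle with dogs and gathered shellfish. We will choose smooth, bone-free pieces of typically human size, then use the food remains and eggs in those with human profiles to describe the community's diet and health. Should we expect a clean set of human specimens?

You may well get clean profiles, but consider how much you are asking of one marker. Finding it in the thing you want doesn't show that it is absent from everything else, and whatever shares it will swell your count. In yeast, a stain used to detect membrane wounds also marks normal division scars, so uninjured cells get scored as injured.

In your ditch, the herding dogs could supply the extra positives. Specimens classed as human by lipids sometimes yield abundant dog DNA. Eating household food or human waste might be responsible, but nobody has established that, and the cases are too few for me to give you a percentage. Shape and lack of bone offer no guarantee either. Expect a set that could include dogs, and so could exaggerate offal eating and animal-derived parasites in people.

I will run the lipids, but they cannot establish the producer by themselves. Please reserve about 0.25 g of interior from all sixteen for host DNA, and include some ditch sediment. We should obtain 2–4 million shotgun reads each, report both dog and human counts alongside blanks, and check for short, characteristically damaged fragments. There is no validated cutoff. Accept specimens where authenticated DNA supports the lipids, and where dog reads dominate, record the disagreement and keep them out of your human results as possibly canine.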